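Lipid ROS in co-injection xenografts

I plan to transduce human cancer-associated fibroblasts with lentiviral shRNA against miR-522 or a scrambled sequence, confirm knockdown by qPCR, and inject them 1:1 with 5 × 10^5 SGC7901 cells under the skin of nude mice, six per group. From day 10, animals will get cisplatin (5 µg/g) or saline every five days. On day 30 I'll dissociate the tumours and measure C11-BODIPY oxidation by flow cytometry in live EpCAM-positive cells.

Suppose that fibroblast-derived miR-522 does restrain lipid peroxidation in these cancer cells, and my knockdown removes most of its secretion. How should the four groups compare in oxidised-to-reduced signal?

Oxidation shifts C11-BODIPY fluorescence from red to green, so removing a restraint on lipid peroxidation should raise the oxidised-to-reduced ratio. Cisplatin adds oxidative stress, which cancer cells receiving less miR-522 should be less able to contain.

Lentiviral transduction could impair the fibroblasts and reduce their support independently of miR-522. However, the scrambled fibroblasts undergo the same procedure, so that cost is shared. Confounding would require substantial toxicity specific to the targeting hairpin, and nothing here suggests it. The readout is also a ratio within cancer cells, so tumour size does not directly determine it.

Fibroblast persistence matters more for the size of the effect. Co-injected human fibroblasts often dwindle over weeks as host stroma grows in, and mouse cells cannot replace this primate-specific microRNA. Erasing the contrast would require both the supply and its downstream effects to have faded by harvest. Some attenuation is likely, so a flat result would need a check for remaining human fibroblasts, but attenuation would not reverse the direction.

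The flow gate also selects what is seen. Excluding dead cells removes the most damaged ones and probably understates the cisplatin effect, although peroxidation precedes membrane rupture and remains measurable in live cells. EpCAM staining should be confirmed on the actual stock, because SGC7901 is a recognised HeLa-contaminated line and may stain weakly. That affects cell recovery and any gastric-specific claim, rather than the predicted order.

The expected signal is highest with miR-522 knockdown plus cisplatin and lowest with scrambled fibroblasts plus saline. Knockdown plus saline and scrambled plus cisplatin should fall between them, in an order that cannot be predicted from the information given. Knockdown should exceed scrambled within each treatment, probably more clearly under cisplatin, although synergy does not necessarily follow.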